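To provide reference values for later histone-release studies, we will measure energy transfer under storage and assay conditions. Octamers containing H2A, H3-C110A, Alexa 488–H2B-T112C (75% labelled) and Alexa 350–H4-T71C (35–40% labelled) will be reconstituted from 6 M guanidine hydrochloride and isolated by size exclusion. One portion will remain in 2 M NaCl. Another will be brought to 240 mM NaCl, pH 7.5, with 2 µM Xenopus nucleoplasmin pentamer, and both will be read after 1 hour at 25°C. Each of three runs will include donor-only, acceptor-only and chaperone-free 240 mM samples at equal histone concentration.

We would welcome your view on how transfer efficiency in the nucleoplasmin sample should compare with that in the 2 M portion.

I have the donor on H4 and the acceptor on H2B, so transfer reports whether H2A-H2B stays close to H3-H4. In 2 M NaCl, charge screening holds the octamer together. At 240 mM without chaperone, it should separate into dimers and tetramers, losing most transfer.

Could nucleoplasmin pull the two histone types onto separate pentamers? That would have to happen to a substantial fraction to erase the signal. However, nucleoplasmin can bind all four core histones together in large complexes, with its acidic tracts neutralising charge much as salt or DNA does. Starting from assembled octamers with micromolar chaperone, I think retained association is likelier.

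I also wonder about salt or binding changing dye brightness. The single-label samples can correct for that in matching conditions, and the Förster distance varies only with the sixth root of donor quantum yield. Incomplete acceptor labelling lowers apparent efficiency equally in both portions.

I therefore expect transfer with nucleoplasmin to be close to the 2 M value, perhaps slightly lower, and clearly above the chaperone-free 240 mM value. That would provide a usable reference for release and be consistent with octamer-like packing, though one dye pair cannot establish an identical structure.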